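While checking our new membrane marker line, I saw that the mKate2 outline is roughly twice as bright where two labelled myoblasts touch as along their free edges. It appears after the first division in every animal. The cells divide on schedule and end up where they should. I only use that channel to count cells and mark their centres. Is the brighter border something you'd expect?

Yes, that's just what I'd expect. Where two labelled myoblasts touch, their plasma membranes lie much closer together than the microscope can resolve, so you see two membranes as one line with roughly twice the signal. A free edge has only one. It appears after the first division because that's when there are first two labelled cells side by side.

With the cells dividing on schedule and reaching the right positions, nothing here suggests a problem with the line. The brighter border won't affect your counts or centres if you mark them from the outlines, and it even helps separate neighbours. Set the display so that the dimmer free edges stay visible, and carry on.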